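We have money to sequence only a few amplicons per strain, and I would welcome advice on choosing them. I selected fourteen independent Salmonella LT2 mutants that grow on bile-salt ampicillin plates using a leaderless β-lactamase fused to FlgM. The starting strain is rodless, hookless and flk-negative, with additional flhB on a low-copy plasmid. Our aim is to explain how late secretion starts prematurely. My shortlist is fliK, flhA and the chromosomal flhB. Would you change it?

Knock out fliP in all fourteen and retest them on ampicillin before you buy any sequencing. Your plasmid hides the frequent flhB class, so something like half could be prl mutants, whose altered SecY accepts the leaderless reporter. Your shortlist would never find them. That fraction is tentative, but the knockouts will settle it for your set.

For strains that still grow, spend your amplicons on secY and the flgA–reporter interval, where a deletion can donate a signal peptide.

For strains that stop growing, read fliQ first, followed by fliP and fliR. A weakened pore can let FliK throw the switch although there is nothing to measure, presumably by delaying its exit. Such mutants should become sensitive when you delete fliK, and also when you separately restore flk. Most will show lower ampicillin MICs with FlgE-Bla and FliK-Bla in a rodless host, but keep candidates that do not.

Return to your shortlist for anything unexplained. If the same recessive change keeps turning up, provide that wild-type gene in your next selection.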